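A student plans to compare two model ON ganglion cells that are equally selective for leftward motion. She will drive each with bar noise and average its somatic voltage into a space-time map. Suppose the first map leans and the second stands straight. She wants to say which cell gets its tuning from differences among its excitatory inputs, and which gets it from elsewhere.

**1. Can she say that only the first cell uses excitatory differences?**
No. Tilt reveals graded center kinetics, but differences in input size or surround produce selectivity without distinctively marking the map. Center size works nearly as well as kinetics.

**2. Does the straight map settle anything about inhibition?**
No. Inhibitory differences leave no distinctive feature either.

**3. What should she measure?**
She should map each input with bar noise and regress its width, surround and kinetics against horizontal position. Spatial and kinetic gradients can coexist, so she should do this for both cells.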